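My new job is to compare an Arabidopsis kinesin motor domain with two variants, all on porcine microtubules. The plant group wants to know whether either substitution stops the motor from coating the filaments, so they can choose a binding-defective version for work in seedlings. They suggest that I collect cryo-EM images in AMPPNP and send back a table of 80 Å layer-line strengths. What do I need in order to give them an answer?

The words "binding-defective" worry me, because that table can't support them. A line gets weaker when heads are missing, but also when they are present and poorly ordered. I could end up recommending a variant that binds perfectly well.

Human kinesin-1 N255K is my warning. It binds tightly and looks roughly as decorated as wild type in summed segments, yet its line is weak, presumably because the heads don't hold one position. It's just one mutant, and the coverage is eyeballed. I can't assume a plant kinesin does the same, so I'll find out directly.

First, I need four specimens imaged under similar conditions: the two variants, the wild-type plant motor and microtubules alone.

Next, I'll discard disrupted filaments, align segments from the rest and sum an equal count for each specimen. The main thing to look at is how much density lies outside the wall, relative to the two controls. Even that can understate coverage if the heads are mobile.

Then I'll do co-sedimentation with the imaging buffer and AMPPNP. Each protein gets a tube without microtubules, where it must stay in the supernatant, or I might mistake aggregation for binding. The spin tells me about solution, and the grid may differ because evaporation concentrates the buffer.

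If a variant pellets with microtubules but its sum looks sparse, I'll revisit my grids. Diluting around 5- to 10-fold into water before freezing, with nucleotide still at 2 mM, is no more than a bench tip, but it is cheap to try.

If its sum resembles wild type despite a weak line, I'll report it as decorating, explore head or lattice disorder and warn that any map will have limited detail. I'll recommend a variant as binding-defective only if both its outer density and its co-sedimentation are poor.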